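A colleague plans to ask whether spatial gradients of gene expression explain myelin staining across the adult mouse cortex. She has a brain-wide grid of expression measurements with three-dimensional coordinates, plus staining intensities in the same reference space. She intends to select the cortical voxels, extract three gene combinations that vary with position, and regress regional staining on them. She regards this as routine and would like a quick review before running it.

Gene weights from partial least squares, the method suited to this job, depend on which samples enter the fit. Selecting cortical voxels first therefore helps determine the gradients she will see within cortex. In the adult human Allen atlas, that selection makes them worse at explaining myelination, aerobic glycolysis and the first principal component of expression than gradients fitted across the whole brain.

The same benefit has not been established for mice, so she should keep her planned analysis and add a brain-wide one for comparison.

Both should use identical processing and three components, with expression as the predictors and the three voxel coordinates as the responses. For the added analysis, she should fit and score voxels from all structures before extracting cortex. She should then map each set of scores onto the cortical surface, average scores and staining over the same regions, and regress staining on each model's three gradients together.

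I recommend approving the plan with this addition, and adopting the fit that explains more of the variance in staining.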